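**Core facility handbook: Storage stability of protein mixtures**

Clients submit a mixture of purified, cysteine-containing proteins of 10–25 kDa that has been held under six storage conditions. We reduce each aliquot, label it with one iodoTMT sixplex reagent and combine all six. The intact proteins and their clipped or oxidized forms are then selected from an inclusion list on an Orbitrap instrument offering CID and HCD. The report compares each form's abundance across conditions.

The customary choice is one stepped HCD scan at 30/40/50%, but it often identifies an intact protein without liberating enough reporters. As few as a quarter of labeled forms may show every channel, however sound their ratios appear.

1. Assign each target a 25% CID scan, because moderate activation preserves informative sequence fragments.
2. Add an 80% HCD scan of the same precursor, because reporter release takes much more energy. This step matters most and can roughly double the yield.
3. Begin with 2 m/z isolation, which balances signal against interference from neighboring forms.
4. Report only forms that retain a cysteine and show six reporters, since clipping can remove every labeled site.
5. Tell clients to expect about 0.6 × the number of identified cysteine-containing forms, because some will still have gaps.
6. Replace 0.6 with the complete fraction from a trial injection. The guidance derives mainly from bacterial lysate on a single instrument, so both the yield and the best energies may differ here.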